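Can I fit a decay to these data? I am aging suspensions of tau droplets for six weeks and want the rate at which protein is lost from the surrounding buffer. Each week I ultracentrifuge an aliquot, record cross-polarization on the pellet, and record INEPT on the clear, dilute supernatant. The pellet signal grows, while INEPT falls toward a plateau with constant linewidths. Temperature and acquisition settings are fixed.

Yes, fit A(t) = plateau + amplitude × exp(−kt), inspect the residuals, and report k as an apparent loss rate.

INEPT can mislead when it observes protein inside aging droplets. There, faster tumbling probably lengthens T2, allowing the signal to rise despite accumulating solid. Findings on that vary by lab, so check relaxation times if you ever measure intact droplets.

Your centrifugation removes the droplets before INEPT is recorded. The dilute protein tumbles in the same buffer every week, consistent with your steady linewidths, so area tracks concentration as usual.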